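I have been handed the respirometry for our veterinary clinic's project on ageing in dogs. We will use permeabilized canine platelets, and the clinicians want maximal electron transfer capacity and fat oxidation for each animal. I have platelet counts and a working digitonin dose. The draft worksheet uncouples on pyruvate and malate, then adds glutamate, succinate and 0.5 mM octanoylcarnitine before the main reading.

That last addition bothers me. In permeabilized human platelets and mononuclear cells, it can pull uncoupled respiration down, leaving a supposed maximum that is too low. The support is only illustrative traces, and the drop was not reported in mouse heart or brain. I therefore cannot assume either outcome for dogs.

I can design around the uncertainty. My capacity chamber will get pyruvate, malate, glutamate and succinate without octanoylcarnitine, and I will retitrate the uncoupler after the last substrate.

Fat oxidation needs its own coupled chamber anyway, since a late addition on top of other fuels cannot isolate it. I will record a baseline with ADP and 0.1 mM malate, add octanoylcarnitine followed by cytochrome c, and subtract the baseline from the resulting rate.

With spare platelets, I will inject either octanoylcarnitine or vehicle at the uncoupled plateau. For each, I will calculate 1 − (after/before), using readings close to the injection with antimycin-resistant consumption removed. A loss beyond the vehicle's would indicate inhibition, but would not show that the dog oxidizes fat poorly.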